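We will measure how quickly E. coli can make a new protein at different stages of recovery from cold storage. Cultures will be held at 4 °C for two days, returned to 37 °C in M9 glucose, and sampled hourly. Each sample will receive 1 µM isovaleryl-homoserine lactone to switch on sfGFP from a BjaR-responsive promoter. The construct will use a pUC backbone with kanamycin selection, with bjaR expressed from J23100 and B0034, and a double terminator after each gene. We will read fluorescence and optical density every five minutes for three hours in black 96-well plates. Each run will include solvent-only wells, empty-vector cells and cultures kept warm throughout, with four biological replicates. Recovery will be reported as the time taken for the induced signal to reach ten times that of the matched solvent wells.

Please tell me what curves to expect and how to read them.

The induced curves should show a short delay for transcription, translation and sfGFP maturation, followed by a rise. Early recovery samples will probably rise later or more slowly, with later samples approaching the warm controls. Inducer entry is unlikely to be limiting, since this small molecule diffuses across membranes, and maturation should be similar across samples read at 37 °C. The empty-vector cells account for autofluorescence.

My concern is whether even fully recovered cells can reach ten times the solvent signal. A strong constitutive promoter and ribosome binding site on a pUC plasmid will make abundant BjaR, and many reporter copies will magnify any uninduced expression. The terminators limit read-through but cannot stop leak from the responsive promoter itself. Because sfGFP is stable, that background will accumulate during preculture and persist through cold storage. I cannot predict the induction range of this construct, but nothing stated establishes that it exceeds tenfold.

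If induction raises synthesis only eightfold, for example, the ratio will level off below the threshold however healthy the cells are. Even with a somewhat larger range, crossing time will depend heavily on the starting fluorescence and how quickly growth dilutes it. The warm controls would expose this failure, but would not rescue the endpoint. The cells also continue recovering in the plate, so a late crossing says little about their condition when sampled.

Can the background be removed at its source? If a small fraction of BjaR is active without ligand, a large excess could switch the promoter on by itself. That is only a suspicion from first principles, and its size comes from limited experimental evidence on this activator. Strongly translated BjaR on a high-copy plasmid tends to give only three- or fourfold induction. Very weak translation lowers leak and can even raise induced output, giving around a hundredfold.

I would replace B0034 in front of bjaR with B0033 and leave sfGFP translation unchanged. Sensitivity falls somewhat, but half-maximal induction should stay in the nanomolar range, well below your 1 µM. Before chilling anything, compare both constructs in warm cells with and without inducer, and confirm that the new one passes tenfold early.

You should then see low solvent curves and a clear induced rise. Read longer delays relative to warm controls as slower recovery, checking the early slopes because late crossings include recovery in the plate.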